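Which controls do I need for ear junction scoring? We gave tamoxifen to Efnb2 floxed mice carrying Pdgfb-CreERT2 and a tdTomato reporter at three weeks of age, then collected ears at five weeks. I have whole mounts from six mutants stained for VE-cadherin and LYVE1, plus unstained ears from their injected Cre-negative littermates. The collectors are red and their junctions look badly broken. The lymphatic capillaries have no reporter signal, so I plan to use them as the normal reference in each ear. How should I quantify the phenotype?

Those reporter-negative capillaries drain into badly damaged collectors. Collector disruption can disorganize capillary buttons within two weeks, without any added challenge, even though the capillaries keep the gene. Using them as your reference could hide part of the phenotype, so stain the littermate ears.

1. Map the reporter throughout the ear to confirm which segments recombined at your induction age. Expect labeled dermal blood vessels too, although their junctions should stay normal.

2. Identify capillaries by blind ends and collectors by valves and network position. Mutant collectors can acquire LYVE1, so that stain alone can mislead you.

3. Record for each segment whether it is recombined and whether it drains into a damaged vessel.

4. Compare mutant capillaries with littermate capillaries, and mutant collectors with littermate collectors. This choice matters most.

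5. Classify collector junctions as linear, thick or reticular, jagged, or discontinuous. Divide each count by the total scored in that mouse, and compare these fractions between genotypes.

6. Measure button length, spacing and orientation, taking normal ranges from the littermates. Healthy buttons are already discontinuous, so gaps alone are not a defect. Look for irregular, disrupted VE-cadherin. Conversion into orderly zippers has not been shown.

7. Before calling a capillary change indirect, confirm that the abnormal cells are unrecombined, collect earlier ears to see whether collector damage comes first, and test whether tracer drainage is impaired.

The evidence for this effect consists of images of juvenile ear skin, so you will have to establish the affected fraction yourself. Poor flow is a plausible but unmeasured cause.

If your spared capillaries are abnormal, finding the same defect with a pan-lymphatic driver would not prove that capillaries need their own Efnb2. They might, but showing it requires sparse or capillary-restricted deletion with healthy collectors.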